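Clustering the responses of neurons is meant to reveal how many quantities, such as reward or choice, a brain area tracks. The best-scoring solution tends to give too few, probably in part because related quantities produce clusters that blur together. The wider point is that the number of groups found depends on how finely the method separates them.

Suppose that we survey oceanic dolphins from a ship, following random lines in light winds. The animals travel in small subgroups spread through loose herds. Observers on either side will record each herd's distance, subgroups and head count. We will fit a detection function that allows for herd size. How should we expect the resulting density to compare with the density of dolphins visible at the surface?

The cases share a pattern, though not a mechanism.

| Neurons | Dolphins |
|---|---|
| Single response | Single animal |
| Real cluster | Subgroup |
| Algorithm draws boundaries | Observer draws boundaries |
| Similar clusters probably merge | Distant subgroups may merge |
| Too few quantities | Too few distant sightings |

The survey has a further step, which reverses the error. If herds are divided near the ship and combined farther out, the model infers that small distant herds went unseen, and compensates for animals already in the log. Suspect an overestimate, even with herd size in the model.

To find out, examine what regrouping cannot change. Before fitting, graph total subgroups and total animals, the equivalent of biomass here, in distance bands of equal width. Bootstrap the transects in case one enormous herd is masking a decline. Where totals are flat, use a strip transect, dividing animals inside the strip by its area. Where they fall, distance is costing you dolphins, so narrow the strip or fit detection to subgroups.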